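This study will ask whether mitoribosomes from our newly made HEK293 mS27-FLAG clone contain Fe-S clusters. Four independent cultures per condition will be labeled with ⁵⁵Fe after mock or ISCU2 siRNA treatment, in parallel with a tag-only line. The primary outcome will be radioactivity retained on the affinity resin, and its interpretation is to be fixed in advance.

Failure to fall will not count against clusters, because ISCU2 depletion loads cells with iron and may increase resin counts. Since laboratories disagree on this, we will compare lysate and resin counts per input protein across conditions, and blot for knockdown and recovery. A decrease with stable background and recovery will support clusters. Otherwise, especially if lysate iron or background increases, we will co-deplete the ligating subunits mS25 and bS18m. We will call the iron ribosome-associated if that moves counts toward background while lysate ⁵⁵Fe remains similar.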